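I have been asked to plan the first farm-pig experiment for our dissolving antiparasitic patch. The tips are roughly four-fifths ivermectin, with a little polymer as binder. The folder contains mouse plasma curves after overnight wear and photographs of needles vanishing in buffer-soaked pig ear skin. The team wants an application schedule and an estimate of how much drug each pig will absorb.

A tip becomes a depot only after it takes up water and parts from its backing. Mine are mostly insoluble drug, so in thick, living pig skin that could take days. Soaked ears and thin mouse skin probably make it look easy. If I copy the overnight schedule, I may peel off nearly the whole dose.

So I need a pilot in live pigs, using the final patch and dressing for 24, 48 and 96 hours. I will inspect the tips and assay patches, dressings and wipes. I should image insertion too, since shallow penetration also leaves tips behind.

I will draw plasma just before removal, soon afterward, daily for a week and then weekly. With an intravenous reference, the absorbed fraction is (patch AUC / loaded dose) / (intravenous AUC / intravenous dose), AUC being the area under the plasma curve. Load minus residual gives me only a ceiling.

I will take the shortest tolerated wear at which tips are gone, residual drug plateaus and exposure outlasts removal. Evidence for any particular duration is thin, so my pigs must settle it.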